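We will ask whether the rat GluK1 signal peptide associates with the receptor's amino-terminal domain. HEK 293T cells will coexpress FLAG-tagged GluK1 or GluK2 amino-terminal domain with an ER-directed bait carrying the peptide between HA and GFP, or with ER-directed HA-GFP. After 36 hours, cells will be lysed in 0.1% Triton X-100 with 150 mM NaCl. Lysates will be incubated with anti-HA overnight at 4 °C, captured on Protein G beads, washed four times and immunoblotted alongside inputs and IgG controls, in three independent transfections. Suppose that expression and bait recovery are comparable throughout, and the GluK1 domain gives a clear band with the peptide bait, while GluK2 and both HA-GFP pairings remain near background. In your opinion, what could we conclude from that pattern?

My first question is whether placing the peptide between HA and GFP could create a binding site. The HA-GFP control excludes the tags themselves, though not the new junctions or an exposed hydrophobic stretch of roughly 30 residues. However, general stickiness should also recover GluK2, whose amino-terminal domain is similar in size and roughly 70% identical. An accidental site would have to distinguish these close relatives, which seems unlikely.

Next I wonder whether the detergent could run out, leaving bait and prey together in membrane fragments. Triton at 0.1% is about 1.6 mM, against a critical micelle concentration near 0.25 mM. A millilitre therefore supplies about 0.85 mg of micellar detergent, while a few million cells contain roughly 0.1 to 0.3 mg of lipid. That is adequate, though a very dense lysate would narrow the margin. Even then, surviving ER fragments should carry GluK2 as readily as GluK1.

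I also compare the timescales. Overnight incubation allows complexes to form after lysis, while four washes over perhaps 20 minutes would remove those lasting only seconds. The clear band thus suggests a reasonably persistent complex without showing where it formed, and weak GluK2 binding could be missed. Neither explains away the difference, given comparable expression and bait recovery.

I would conclude that the GluK1 signal peptide, as presented in this bait, associates with the GluK1 amino-terminal domain in preference to that of GluK2. The association depends on the peptide and requires neither covalent attachment to the domain nor the rest of the receptor. Whether the contact is direct would be a separate question for purified components.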